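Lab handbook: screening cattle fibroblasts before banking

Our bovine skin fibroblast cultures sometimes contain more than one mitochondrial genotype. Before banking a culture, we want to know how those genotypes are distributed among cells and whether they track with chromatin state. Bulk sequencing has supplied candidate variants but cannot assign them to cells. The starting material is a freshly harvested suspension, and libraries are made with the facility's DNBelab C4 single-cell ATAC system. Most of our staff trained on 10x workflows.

The first step matters most. Every centrifugation lasts 5 minutes at 4°C.

1. **Fix washed whole cells in 1 mL of precooled absolute methanol, on ice, for 10 minutes.** Isolating nuclei would discard most mtDNA. The formaldehyde familiar from 10x gives a severalfold smaller mitochondrial share on C4 and weaker transcription start site enrichment. Crosslinks blocking the polymerase in droplets are the suspected cause. If a formaldehyde run disappoints, replace the fixative before trying anything else.

2. **Centrifuge at 300 × g, gently resuspend in 1 mL of cold PBS, and centrifuge again.** This clears the methanol.

3. **Hold the cells on ice for 10 minutes in 100 µL of permeabilization buffer.** It contains 10 mM Tris-HCl pH 7.5, 10 mM NaCl, 3 mM MgCl₂, 1% BSA and 0.1% NP-40. The detergent admits transposase, while excluding Tween-20 and digitonin helps retain mtDNA.

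4. **Add 1 mL of wash buffer, centrifuge at 400 × g, and repeat twice.** Use the recipe above at pH 7.4 without NP-40, so that permeabilization stops.

5. **Resuspend in PBS containing 1% BSA, count by DAPI, and begin tagmentation.** Accurate counts prevent overloading.

6. **Pilot before committing a batch.** Methanol's advantage rests on little evidence and may differ in bovine cells, so run a formaldehyde aliquot alongside. Standard nuclei at matched depth should give similar aggregate peaks. A human–mouse mixture reveals mtDNA leakage, which should be below roughly 1%.

7. **Mask nuclear mtDNA copies in the reference, align, and budget.** Masking keeps true mitochondrial reads from being misplaced. Required mapped pairs per cell equal target depth × mitochondrial genome length / (mtDNA fraction × usable bases per pair × nonduplicate fraction). Chromatin analysis also needs several thousand unique nuclear fragments per cell.

8. **Confirm very rare variants with a sensitive second assay.** Deep coverage does not eliminate artifacts, and Sanger sequencing cannot detect variants at a fraction of a percent.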